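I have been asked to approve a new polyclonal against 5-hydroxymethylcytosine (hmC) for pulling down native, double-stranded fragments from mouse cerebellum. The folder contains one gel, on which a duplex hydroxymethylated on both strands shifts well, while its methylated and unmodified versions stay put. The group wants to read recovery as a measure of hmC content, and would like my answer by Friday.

What has this gel left untested? In tissue, hmC can also face methylcytosine (mC) or plain C across a CpG. An antibody may bind hmC/mC and nearly ignore hmC/C, although each contains one hmC. The empty methylated lane cannot reassure me, because mC can help recognition without being bound itself. Evidence for that behaviour is narrow, so I need to measure our lot.

I will make five labelled duplexes differing only at one CpG: hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C. Annealing with excess unlabelled strand will stop leftover labelled strands from imitating duplex binding. Single-stranded hmC DNA will be my positive control.

I will start with 0.75 nM probe, antibody at 1:100 and 1:200, and a few micromolar competitor duplex, incubate overnight at 4°C, and run a cold native gel. Then I will titrate, calculating shifted/(shifted + free).

My decision hangs on hmC/mC versus hmC/C. If hmC/C lags badly, native pulldowns will probably undercount it. I would then recommend denaturing first, with an IgG control, and giving up pairing information.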